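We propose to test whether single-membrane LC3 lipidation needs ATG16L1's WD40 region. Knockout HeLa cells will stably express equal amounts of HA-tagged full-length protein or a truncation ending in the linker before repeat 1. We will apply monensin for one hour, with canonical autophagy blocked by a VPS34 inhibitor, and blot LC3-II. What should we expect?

Review. Truncations can mislead when a retained piece suppresses the remainder, as one helix of beta-spectrin does in yeast binding tests, probably by masking a site. In ATG16L1, deleting one repeat can abolish even canonical lipidation and FIP200 binding, whereas complete removal can slow induction and lower basal turnover. Laboratories differ on those canonical effects, which anyone studying that pathway should check.

Such interference requires a piece of propeller to remain, however, and this construct ends before the propeller begins. Expect monensin to induce lipidation with full-length protein and little or none with the truncation. Proceed as proposed, and read that difference as a requirement for the deleted region.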